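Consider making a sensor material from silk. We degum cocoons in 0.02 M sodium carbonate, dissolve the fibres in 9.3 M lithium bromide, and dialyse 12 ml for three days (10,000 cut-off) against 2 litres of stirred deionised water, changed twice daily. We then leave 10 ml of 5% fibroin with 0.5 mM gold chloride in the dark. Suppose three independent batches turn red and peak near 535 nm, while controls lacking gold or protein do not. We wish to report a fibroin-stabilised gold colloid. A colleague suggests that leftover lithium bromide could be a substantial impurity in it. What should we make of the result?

I start with how much lithium bromide could survive. The bag holds about 0.11 mol, and each equilibration against 2 litres dilutes it roughly a hundredfold, even allowing for swelling. Three baths would bring it to about 10 micromolar, and there are around six. Even a mere tenfold reduction per bath would reach that level. Lithium does associate with peptide carbonyls, but weakly and reversibly, so I expect it to wash out too.

Could a trace still matter? Bromide binds gold more strongly than chloride does and can alter particle growth. But micromolar bromide is small beside 0.5 mM gold, and negligible by mass beside 50 mg/ml fibroin. The gold reagent itself brings in far more halide, roughly 2 mM chloride. Carbonate from degumming could favour reduction by raising the pH, but it leaves by the same dialysis.

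That leaves fibroin, whose tyrosines can reduce gold in the dark and whose chains can coat the particles. The red colour and 535 nm peak fit dispersed gold nanoparticles, and the controls show that both ingredients are needed. I would report a fibroin-stabilised gold colloid, with substantial lithium bromide contamination very unlikely. A conductivity reading on the last bath would document the washing.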